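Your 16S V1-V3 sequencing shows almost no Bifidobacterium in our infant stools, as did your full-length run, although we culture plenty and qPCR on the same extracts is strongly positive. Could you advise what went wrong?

The likeliest cause is our forward primer. V1-V3 and full-length 16S protocols usually both start with 27F, whose common versions have several mismatches to Bifidobacterium, so both runs would miss it for the same reason. Your strong qPCR on the same extracts shows that the DNA is there and argues against poor lysis.

We should first check the exact primer version and search the unfiltered reads for Bifidobacterium. If it is plentiful there, the loss occurred during filtering or classification, and reanalysis will fix it. If it is absent, I would test six to eight existing extracts with a 27F mixture that includes a Bifidobacterium-matched variant, alongside V3-V4 primers such as 341F and 805R. Include a blank and a mock community containing Bifidobacterium, as some commercial standards lack it. Poor recovery with both would suggest GC bias, which longer denaturation and a polymerase suited to GC-rich templates should reduce.

For the full repeat, V3-V4 is the simplest choice for genus-level profiles, while the corrected full-length assay gives better species resolution. Choose shotgun metagenomics or targeted qPCR if you need to distinguish B. longum subspecies infantis from subspecies longum.

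Please don't use the current relative abundances, even for other taxa, because losing a dominant genus inflates everything else. About 20 µl of each existing extract should be ample for the repeat.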